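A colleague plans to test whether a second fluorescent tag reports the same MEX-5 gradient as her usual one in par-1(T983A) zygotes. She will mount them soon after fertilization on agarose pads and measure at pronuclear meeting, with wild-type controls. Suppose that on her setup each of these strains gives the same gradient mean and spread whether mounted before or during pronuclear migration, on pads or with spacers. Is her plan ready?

Gradient values like these come from embryos cut out of the mother, held between agarose and glass, and photographed when they reach a chosen stage. A zygote mounted young therefore polarizes outside the uterus while somewhat flattened. Compressed par-1(T983A) embryos can give variable results, perhaps through the pressure itself, perhaps through early handling. Where early and late mounts disagree, the first thing to try is accepting only embryos that have reached pronuclear migration by the time they are covered.

Her mounts agree, however, for every strain involved. An effect of pressure would appear as a shift or added scatter on pads relative to spacers. An effect of early removal would appear in the young embryos on both mounts. With neither present, discarding young zygotes would cost material and gain nothing.

Her fixed measurement stage still matters, since the mutant's gradient is shallower than wild type and fades further in mitosis. She should go ahead with early mounting on ordinary pads and compare the tags at pronuclear meeting.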